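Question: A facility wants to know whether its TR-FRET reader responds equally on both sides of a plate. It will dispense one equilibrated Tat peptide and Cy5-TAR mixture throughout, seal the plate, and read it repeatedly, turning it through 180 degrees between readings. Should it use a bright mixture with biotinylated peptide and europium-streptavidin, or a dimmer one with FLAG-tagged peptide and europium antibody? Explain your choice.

Model answer: Uneven dispensing is the obvious concern, but dispensing errors turn with the plate, whereas a reader bias stays put.

The mixtures differ in their detection groups, and anything attached to a molecule may change its activity while leaving it easy to see. A fluorescent tag on the worm protein LIN-28, for instance, weakens it despite normal abundance. With Tat and TAR, streptavidin detection yields a largely nonspecific signal, which would conceal inhibitors in a screen.

That may well be the source of much of the light here. It misleads, however, only when the light is interpreted as native binding. The facility is comparing the same wells in two positions, so specific and nonspecific complexes serve equally well as emitters.

It should use the bright streptavidin mixture for its better counting precision, and compare each well's readings between orientations.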